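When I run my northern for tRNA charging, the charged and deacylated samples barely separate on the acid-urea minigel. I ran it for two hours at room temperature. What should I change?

Switch to a longer gel and run it cold. An amino acid shifts tRNA only slightly, so a minigel rarely gives enough separation, and warmth encourages deacylation during the run.

1. Pour a 0.4 mm thick, roughly 40 cm gel of 6.5% acrylamide (19:1), 8 M urea and 0.1 M sodium acetate at pH 5.0. Use the same acetate concentration in the tanks.
2. Run at 4°C and about 450 to 500 V for 16 to 20 hours, until the bromophenol blue nears the bottom. Blot the region from around the xylene cyanol down to the bromophenol blue.
3. Preserve charging by extracting with cold acid phenol and storing in 10 mM sodium acetate at pH 5. Load 2 to 5 µg in acidic urea buffer without heating.
4. Make sure the control is fully deacylated, using 0.1 M Tris at pH 9 for 30 to 60 minutes at 37°C, then reprecipitate it to match the sample buffers. Valine and isoleucine tRNAs can need longer.

The quickest check is to reprobe your existing blot for a lysine or arginine tRNA, which usually shifts clearly. If that separates, your target just needs more resolution. If it doesn't even on the long gel, suspect lost charging or failed deacylation.

For a stubbornly small shift, use periodate oxidation and beta elimination, followed by deacylation. Originally uncharged tRNA then runs one nucleotide shorter on a standard sequencing gel.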